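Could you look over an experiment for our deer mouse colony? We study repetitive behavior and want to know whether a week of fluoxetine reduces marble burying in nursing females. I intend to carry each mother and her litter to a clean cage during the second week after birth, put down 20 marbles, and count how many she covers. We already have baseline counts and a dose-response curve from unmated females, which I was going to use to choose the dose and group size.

The most important change is to test each mother without her litter. Lactating C57BL/6J mice bury only about one marble in 20 when their pups are present, and a clean cage does not fix this. If deer mice do likewise, both your groups will score near zero whether or not fluoxetine works. The evidence is thin and comes from one laboratory mouse strain, so check it in your species.

1. Choose one postpartum day and make litter sizes as equal as you can.
2. Pilot untreated mothers with and without pups. The separated mean minus the pups-present mean approximates the room available for a drug effect.
3. For separated testing, keep the pups warm in another room, beyond the reach of their ultrasonic calls. Leave the mother on 5 cm of sawdust for 30 minutes, add the marbles, and count those at least two-thirds covered 20 minutes later. Keep separation time identical for all.
4. Plan on 16 × (SD / expected difference)² mothers per group for 80% power. Use the separated pilot SD and a difference that fits within the available room. Your unmated baseline could greatly overstate that room.
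5. Find the dose in nursing females. In C57BL/6J mice, repeated low-dose citalopram can bring separated dams almost to the floor while leaving nulliparous females unaffected. Fluoxetine may differ, but your existing curve could lead you to reject a useful dose.
6. Check sedation with rotarod and activity tests, comparing treated mothers with vehicle mothers.
7. If you want to claim that motherhood changes sensitivity, add unmated drug and vehicle groups and test the state-by-drug interaction.

Before interpreting the result, confirm that vehicle mothers score well above zero, and report it as burying during pup separation. If the pups must stay and the pilot shows a floor, choose another primary outcome.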